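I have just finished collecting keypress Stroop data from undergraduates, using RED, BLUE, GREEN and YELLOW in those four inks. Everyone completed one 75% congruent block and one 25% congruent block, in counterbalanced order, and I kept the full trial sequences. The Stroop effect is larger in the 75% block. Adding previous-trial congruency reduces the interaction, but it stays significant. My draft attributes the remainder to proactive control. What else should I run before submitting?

Your remainder could come from each word retrieving the response made when it last appeared. That was usually several trials ago, so your adjustment misses it. In your 75% block, that response is right on three quarters of congruent trials but one twelfth of incongruent trials. In the other block, both chances are one quarter. Retrieval alone therefore predicts an interaction of two thirds of the matching benefit.

1. Before filtering, find each word's latest earlier occurrence within participant and block, in any ink.
2. Code `match` as +0.5 if that response is now required, otherwise −0.5.
3. Exclude first appearances and trials with errors now, immediately before or at that occurrence.
4. If block position moderates the interaction, analyse first blocks separately.
5. On identical trials, fit multilevel `cong * block_type` models with and without `match`, comparing estimates and confidence intervals. This comparison matters most.
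6. Add current by last-occurrence congruency, representing retrieved control states, then drop each overlapping retrieval account and compare fit.

Results elsewhere are inconsistent, so verify the predicted shrinkage yourself. If nothing remains, retrieval is sufficient. A surviving interaction could be either control or contingency learning.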